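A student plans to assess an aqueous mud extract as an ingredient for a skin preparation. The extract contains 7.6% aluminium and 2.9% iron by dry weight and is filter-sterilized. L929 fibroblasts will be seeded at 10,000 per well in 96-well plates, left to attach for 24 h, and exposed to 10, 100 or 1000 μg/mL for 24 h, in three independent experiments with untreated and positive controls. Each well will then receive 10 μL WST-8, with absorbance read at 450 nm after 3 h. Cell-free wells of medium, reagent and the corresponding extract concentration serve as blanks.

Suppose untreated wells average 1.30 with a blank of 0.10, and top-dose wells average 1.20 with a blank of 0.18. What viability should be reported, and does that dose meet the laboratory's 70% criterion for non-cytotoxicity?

Each reading needs its own blank. The untreated signal is 1.30 − 0.10 = 1.20, and the top-dose signal is 1.20 − 0.18 = 1.02, giving a ratio of 0.85.

The main concern is that the extract could add absorbance through its colour, through metal precipitates, or through chemical reduction of WST-8. The top dose contains about 0.5 mM iron and 2.8 mM aluminium, so this is plausible. However, the matched blanks contain both extract and reagent and capture these effects, which total only 0.08.

An interference that occurs only with cells would escape the blanks. To conceal viability below 70%, it would have to contribute more than 0.18, over twice the entire cell-free effect. Aluminium is not redox-active, and iron in aerated, neutral medium should be mostly ferric and poorly able to reduce the dye. Any suppression of formazan formation would instead understate viability.

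The student should report 85% viability relative to untreated cells, measured as WST-8 metabolic activity. Provided the positive control responds as expected, 1000 μg/mL meets the 70% criterion for non-cytotoxicity in L929 cells after 24 hours.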